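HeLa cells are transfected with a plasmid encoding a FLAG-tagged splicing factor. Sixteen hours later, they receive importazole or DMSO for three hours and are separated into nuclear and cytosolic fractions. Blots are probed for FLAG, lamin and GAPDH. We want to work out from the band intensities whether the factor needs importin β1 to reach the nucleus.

Each band reflects the total amount of protein multiplied by the share in that compartment. Define N as nuclear FLAG/lamin and C as cytosolic FLAG/GAPDH, after checking fraction purity.

Suppose treatment multiplies the total by a, the nuclear share by n and the cytosolic share by c. Then N_drug/N_DMSO = an, and C_drug/C_DMSO = ac.

Reading either band alone assumes a = 1. Yet importazole can deplete transiently expressed proteins within three hours. Nuclear loss then exaggerates the defect, and the cytosolic band can fade despite blocked import. Division removes a:

R = (N_drug/N_DMSO)/(C_drug/C_DMSO) = n/c.

To estimate a, treat a non-nuclear FLAG protein, expressed from the same promoter, in parallel. Its cytosolic share stays near one, so its cytosolic change reports the general decline. Its nuclear signal marks background, near which R is unreliable.

Infer dependence only if R stays below one across at least three independent experiments, without similar nuclear loss in the control.

Evidence for the decline is narrow, labs disagree, and a may differ between proteins. Measure it for both constructs in whole lysate.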